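An immunologist might assume that giving stimulated monkey cells longer to respond improves interferon staining. However, interferon released before secretion is blocked goes unseen, so a brief response can look absent.

Similarly, after a gene essential to mouse sperm precursors is deleted, affected cells die. Late tissue mostly contains cells that escaped deletion. Both measurements report only what remains.

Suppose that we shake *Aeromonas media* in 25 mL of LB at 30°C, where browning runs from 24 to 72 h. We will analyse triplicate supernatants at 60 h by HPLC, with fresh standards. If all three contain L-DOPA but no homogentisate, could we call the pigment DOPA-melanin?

No. This is another late look at something that can disappear, with homogentisate in place of the interferon or deficient cells. It probably oxidizes and polymerizes, and is undetectable from 48 h even in a strong producer. We would risk rejecting the true precursor in favour of L-DOPA, which unpigmented *Aeromonas* also contains.

Homogentisate peaks at first colour, around 24 h, and is very low 12 h earlier or later. Repeat as follows.

1. Watch for browning, by eye or by absorbance of filtered supernatant at 400 nm.
2. Sample as soon as it appears. If possible, bracket the onset at intervals of 12 h or less.
3. Remove cells, add 100 µL of glacial acetic acid per mL, spin again, and freeze at −20°C.
4. Look for homogentisate at 290 nm, and confirm it by spiking with standard.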